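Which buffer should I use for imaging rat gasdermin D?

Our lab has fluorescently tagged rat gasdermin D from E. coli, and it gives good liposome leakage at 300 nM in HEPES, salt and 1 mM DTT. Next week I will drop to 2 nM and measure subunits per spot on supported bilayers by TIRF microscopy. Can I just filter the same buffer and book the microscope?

Best answer: Most people keep DTT to protect cysteines, but that can cost you your spots despite good bulk leakage. At 1 mM, it can suppress stable binding of nanomolar mouse gasdermin D, as can TCEP and 2-mercaptoethanol.

Labs disagree, and rat may differ, so check. Desalt protein and caspase, incubate with and without DTT, and compare spots per area before sizing anything. If density falls, drop DTT.

Your bacterial protein might also be S-acylated already. Block with N-ethylmaleimide, then immunoblot for hydroxylamine-dependent thiol capture before deciding what needs protection.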